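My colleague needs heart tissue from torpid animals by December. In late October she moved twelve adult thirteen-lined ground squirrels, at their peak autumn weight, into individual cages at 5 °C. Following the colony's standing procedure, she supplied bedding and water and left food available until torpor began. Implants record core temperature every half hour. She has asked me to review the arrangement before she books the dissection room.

I considered whether the available food could delay her. That problem arises in Syrian hamsters, which are facultative hibernators that hoard food and eat between bouts. When well fed, they can spend around three months in cold and short days before hibernating. Reducing their ration in stages after three weeks of acclimation brings the wait down to about a month.

Her animals, however, are thirteen-lined ground squirrels that have finished fattening. They are obligate seasonal hibernators, whose annual rhythm suppresses appetite in autumn and prepares them to live on body fat. They do not need a shortage of food to prompt torpor. A hamster ration would therefore solve no problem here, and neither its amounts nor its weight targets are established for squirrels.

She should continue with the standing procedure and its routine welfare checks. The temperature records will show when each squirrel is entering deep torpor and rewarming unaided, and she can choose sampling days from those records. I recommend that she book the room as planned.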